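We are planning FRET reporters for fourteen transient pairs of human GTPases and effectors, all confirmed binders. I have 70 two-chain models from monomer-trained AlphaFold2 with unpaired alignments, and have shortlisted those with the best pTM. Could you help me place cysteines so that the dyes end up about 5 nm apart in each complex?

Your distances depend on correct docking, which interface energy detects better than pTM or interface pLDDT in such models. Rebuild the shortlist from all 70. Run Rosetta FastRelax with backbone and side chains constrained to their starting coordinates and ramping off, then InterfaceAnalyzer with REF15. Retain cross-interface energies of roughly −16 Rosetta units or lower, even where confidence is middling. Experience elsewhere is mixed, so verify this filter on solved GTPase complexes. Then choose exposed positions outside the interface whose spacing suits all the retained poses of each pair.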